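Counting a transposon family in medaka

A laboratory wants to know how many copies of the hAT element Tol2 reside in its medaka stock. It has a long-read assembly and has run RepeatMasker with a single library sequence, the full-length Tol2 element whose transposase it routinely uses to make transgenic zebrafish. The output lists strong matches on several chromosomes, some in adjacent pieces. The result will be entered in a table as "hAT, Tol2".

Hits inherit their library entry's classification, so an unsupported entry can put a whole family in the wrong superfamily. Such entries, notably vertebrate Mutator sequences, need checking against the transposase catalytic domain before their hits are counted.

Here the only entry encodes a working, well-characterised hAT transposase, so its identity is settled and direct counting is appropriate. Apply the usual score and length thresholds, join adjacent pieces whose orientation and element coordinates indicate one insertion, and count each locus once. Enter the total under "hAT, Tol2" as planned, stating the thresholds used.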